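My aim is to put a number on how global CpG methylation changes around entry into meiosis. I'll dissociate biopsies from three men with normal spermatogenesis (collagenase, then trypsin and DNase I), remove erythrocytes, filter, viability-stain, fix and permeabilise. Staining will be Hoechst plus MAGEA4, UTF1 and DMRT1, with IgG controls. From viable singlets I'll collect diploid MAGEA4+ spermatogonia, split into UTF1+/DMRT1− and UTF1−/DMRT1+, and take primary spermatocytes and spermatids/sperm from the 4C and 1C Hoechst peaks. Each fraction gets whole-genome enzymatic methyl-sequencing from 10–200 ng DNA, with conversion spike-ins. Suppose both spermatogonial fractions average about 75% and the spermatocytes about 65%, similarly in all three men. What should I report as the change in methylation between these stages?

Sorting by DNA content works most simply in uniform, dissociated cells, where each peak represents one population. Testis is a mixture, so I'd first ask what else enters your gates. Somatic cells are mostly diploid and MAGEA4-negative, which excludes them from both the spermatogonial and 4C singlet gates, while DNase and washing reduce free DNA. To create a ten-point drop, a contaminant at 40% methylation would need to supply nearly 30% of the spermatocyte DNA. That is implausible, and ordinary somatic cells, at roughly 70–80%, would tend to shrink the difference anyway. Your reads at imprinted regions provide a check, since germ cells should be near zero or fully methylated and somatic cells near half.

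The 4C peak also contains G2 spermatogonia and spermatocytes from across prophase. Because human meiotic prophase lasts weeks, spermatocytes should dominate heavily, and a few spermatogonia would barely move the mean. The value will be weighted towards the long pachytene stage, however, so it need not capture the lowest point after premeiotic replication.

Enzymatic methyl-sequencing was developed on clean, accessible DNA, whereas yours comes from fixed cells and the spike-ins do not. Residual crosslinks could impede conversion. But both stages share the fixation and extraction, and neither has protamine-packed chromatin. A ten-point artefact would require a large stage-specific failure, which is unlikely and would generally show up in apparent non-CpG methylation.

I would report that mean global CpG methylation falls from about 75% in both spermatogonial fractions to about 65% in primary spermatocytes, a decrease of about 10 percentage points, or 13% in relative terms, consistently in three men. Give each man's paired difference over commonly covered CpGs. Describe it as the difference between spermatogonia and pooled primary spermatocytes, leaving open the exact timing and whether the loss is passive or active.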